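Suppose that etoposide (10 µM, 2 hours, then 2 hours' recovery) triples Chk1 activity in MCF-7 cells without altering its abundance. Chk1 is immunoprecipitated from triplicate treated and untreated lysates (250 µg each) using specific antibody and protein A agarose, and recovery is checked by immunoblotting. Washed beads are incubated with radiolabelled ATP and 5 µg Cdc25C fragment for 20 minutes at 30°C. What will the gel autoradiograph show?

Chk1 on the beads transfers labelled phosphate from ATP to the Cdc25C fragment, so the intensity of that band reports kinase activity. Equal lysate input and unchanged abundance should give equal amounts of Chk1, which the immunoblot checks. The activating phosphorylations are covalent and survive ordinary immunoprecipitation, while 5 µg of substrate is a large excess over the recovered enzyme.

Could other kinases sticking to the beads account for the signal? They would have to rival Chk1 in activity towards one of its preferred substrates, despite specific enrichment and washing. That is unlikely, and any trace carried over should be similar in both sets. As a rough illustration, background equal to a tenth of the untreated Chk1 signal would only reduce the ratio from 3 to about 2.8.

The autoradiograph will show a band at the size of the Cdc25C fragment in all six lanes. At an unsaturated exposure, it will be about three times as intense in the etoposide lanes, with equal Chk1 on the accompanying immunoblot.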